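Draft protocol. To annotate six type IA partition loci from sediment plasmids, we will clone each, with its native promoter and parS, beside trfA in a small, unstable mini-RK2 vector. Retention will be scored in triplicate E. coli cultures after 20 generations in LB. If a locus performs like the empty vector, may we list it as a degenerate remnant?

Comments. Each candidate is in a position to disturb the machinery used to assess it. Proteins that fan out along DNA can repress adjoining genes, so a zero may be the sum of help and harm. Here ParB could improve segregation while reducing trfA expression, and an intact locus would enter your annotation as defunct. A negative from this design cannot support that label.

1. Place each locus between single symmetric, high-affinity lac operators, with all vector genes outside.
2. Include lacIq on the vector and omit inducers. Bound LacI probably contains ParB, but operators without extra repressor are insufficient.
3. Since the remedy isn't widely tested, assay every locus and the empty vector with and without lacIq.
4. Record loci that stabilize in either version as active, and the rest only as showing no activity in this host.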